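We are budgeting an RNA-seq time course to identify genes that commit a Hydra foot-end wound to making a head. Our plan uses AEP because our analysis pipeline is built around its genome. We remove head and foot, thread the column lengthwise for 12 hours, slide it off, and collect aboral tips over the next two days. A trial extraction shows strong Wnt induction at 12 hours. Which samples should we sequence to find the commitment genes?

Switch to Basel, remove the oral half after threading, and confirm that aboral heads form before sequencing anything. As written, your plan could yield an expensive series from tissue that never commits to a head.

There are two reasons. Basel and 105 make ectopic heads after prolonged transverse injury, but AEP does not, despite inducing Wnt genes as they do. Your extraction therefore shows only that the tissue was wounded. In addition, even responsive strains make few or no aboral heads while the regenerating oral end remains, probably because it recovers inhibitory activity first.

1. Pilot Basel and AEP side by side, adding 105 if its reference genome would suit your pipeline. The strain evidence is thin, and AEP's failure with lengthwise threading is an inference that this will check.
2. Amputate head and foot, thread immediately, and keep track of orientation. At 12 hours, withdraw the line and cut off the oral half. Leave another group without this cut.
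3. Include trimmed Basel impaled transversely for 12 hours as a positive control, impaled intact animals as a negative control, and an immediate-withdrawal group to isolate wound duration.
4. Score ectopic tentacles per animal on day four. If AEP fails while Basel responds, put strain ahead of technique as the explanation.
5. Use the observed frequency to set animal numbers, allowing for pools that contain some tips that would never have made heads.
6. In the responsive strain, collect replicate aboral tips at 12 hours, then at matched later times with and without the second cut. Keep siblings from every batch for scoring.

Genes that diverge between those two series are your candidates, although some will reflect the additional cut. To see which depend on TCF, add recut animals recovering in 5 µM iCRT14 or 0.05% DMSO, and verify that the inhibitor lowers tentacle counts in their siblings.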